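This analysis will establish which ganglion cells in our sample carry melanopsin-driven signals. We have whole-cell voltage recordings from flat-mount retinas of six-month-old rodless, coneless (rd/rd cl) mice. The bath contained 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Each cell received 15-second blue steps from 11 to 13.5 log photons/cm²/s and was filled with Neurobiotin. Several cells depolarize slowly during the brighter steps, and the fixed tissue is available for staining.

These three drugs can mislead when cones still drive OFF bipolar cells. Incompletely blocked GluK1 kainate receptors probably pass a residual signal, producing sustained hyperpolarization and offset bursts. Labs differ on this, so anyone using retina with working photoreceptors should compare voltage before and after 1 μM ACET. Our mice have no rods or cones to originate that signal. We will therefore analyze the recordings as they stand, without an additional antagonist.

1. For each step, we will subtract baseline from the mean lower voltage envelope over the final five seconds.
2. We will plot this difference against intensity and measure the time to peak and the recovery after offset.
3. We will classify repeatable depolarizations as melanopsin-driven when they develop slowly, emerge near 12 log photons/cm²/s, increase with brightness and outlast the light by many seconds.
4. We will stain for melanopsin and map Neurobiotin spread. Staining in the recorded cell will support an intrinsic response, while an unstained cell coupled to stained neighbors will suggest a relayed one.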